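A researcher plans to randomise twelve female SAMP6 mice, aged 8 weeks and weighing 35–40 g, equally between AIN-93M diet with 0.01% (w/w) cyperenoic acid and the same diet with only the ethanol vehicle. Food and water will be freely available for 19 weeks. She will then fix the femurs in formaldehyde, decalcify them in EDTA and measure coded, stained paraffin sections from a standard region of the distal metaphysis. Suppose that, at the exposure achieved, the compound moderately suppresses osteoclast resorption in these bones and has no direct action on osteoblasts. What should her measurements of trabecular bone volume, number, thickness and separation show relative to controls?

Let's think about what these bones do between 8 and 27 weeks. SAMP6 mice form bone poorly, but their osteoclasts still remove metaphyseal trabeculae. If we slow that removal, more struts survive from growth and fewer are perforated later. Formation may fall somewhat through coupling, but over 19 weeks we still expect a net benefit.

Could the diet change feeding or weight enough to explain the result? We would need a sustained, substantial difference in intake or loading. The compound is only 100 mg per kilogram of food, roughly 10 mg/kg of body weight daily, and both diets receive the vehicle. Nothing here suggests such a difference, and routine weights and food records would reveal one.

Decalcification doesn't erase our endpoint either, because EDTA leaves the collagen matrix that outlines the trabeculae, and any processing shrinkage affects both groups.

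So we expect treated femurs to show moderately higher trabecular bone volume fraction, higher trabecular number and lower separation. Thickness should be similar or slightly greater, since we are mainly preserving existing struts without stimulating osteoblasts. With six mice per group, thickness is the measure least likely to show a clear difference.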